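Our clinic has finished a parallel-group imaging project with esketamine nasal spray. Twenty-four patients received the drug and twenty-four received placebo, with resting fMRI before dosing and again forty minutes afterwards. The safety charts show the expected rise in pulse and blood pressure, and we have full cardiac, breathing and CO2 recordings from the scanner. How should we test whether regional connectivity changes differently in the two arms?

The usual approach regresses out motion and recorded physiology, but it can leave structured artefacts that mimic connectivity, and placebo cannot cancel those produced only by the drug. With ketamine, mostly increases can become mostly decreases after independent component analysis (ICA) denoising. Evidence for the spray is thin, so check directly.

Run spatial ICA per scan and review noise labels in both arms and visits. Remove those time courses, 24 motion terms and your physiological regressors in one fit, after identical 0.01 Hz high-pass filtering. The recordings cover global noise that ICA misses. Repeat with just tissue signals, just physiology and just ICA, keeping motion throughout.

Build a fifth model from the tissue version plus phase-randomised ICA and physiological regressors, each with |r| < 0.1 against its original. If it behaves like ICA, suspect signal loss from regressor count.

Compare atanh(r_after) − atanh(r_before) between arms with false discovery rate correction, and tabulate signs and overlap across models. Lead with the combined ICA model, but flag disagreements as pipeline-dependent, because ICA may remove neural signal too.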